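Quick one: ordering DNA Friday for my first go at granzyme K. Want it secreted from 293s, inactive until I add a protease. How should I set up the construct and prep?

Use a CMV vector encoding an Ig kappa leader, a short spacer, an enterokinase site, mature granzyme K and a C-terminal His tag. Omit the native propeptide and put the site's lysine directly against the first mature isoleucine, since any leftover residue kills activity. Check the leader junction in SignalP, and order a catalytic serine-to-alanine control too.

Harvest serum-free medium around day five, buffer-exchange and nickel-purify in 300 to 500 mM salt, as granzyme K is sticky. Dialyse into pH 7.5 Tris with 150 mM salt and 2 mM calcium, then titrate enterokinase overnight at room temperature, without serine protease inhibitors.

Remove enterokinase by cation exchange and assay with a lysine thiobenzyl ester plus DTNB. Include uncut and enterokinase-only controls, because enterokinase also cleaves that substrate.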